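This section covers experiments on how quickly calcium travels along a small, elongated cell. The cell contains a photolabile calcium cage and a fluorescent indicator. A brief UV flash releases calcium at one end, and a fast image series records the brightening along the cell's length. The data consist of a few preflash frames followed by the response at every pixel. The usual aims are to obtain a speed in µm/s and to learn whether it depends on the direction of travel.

1. Leave the cells unpatched and load them with AM esters. This matters most. A whole-cell pipette sets concentrations, but it removes native buffers and continually supplies unphotolyzed cage, a chelator. The probable sink can slow spread severalfold and create a false asymmetry.
2. Freshly dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM. Include 250 µM sulfinpyrazone to limit dye extrusion.
3. Incubate for 40 minutes at 37°C, rinse three times in L-15 to remove external ester, and image immediately at room temperature. Isolated adult cells may need gentler loading.
4. Flash one end with a 5 µm spot. Start near 5 ms and lengthen only until the far end responds, because strong flashes can saturate the indicator.
5. Calculate (F − F₀)/F₀, with F₀ each pixel's preflash mean, to correct for uneven brightness. Estimate speed as the slope of distance against half-rise time.
6. Compare directions within a batch and at similar amplitudes, because internal concentrations are unknown and esters still add some buffering.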